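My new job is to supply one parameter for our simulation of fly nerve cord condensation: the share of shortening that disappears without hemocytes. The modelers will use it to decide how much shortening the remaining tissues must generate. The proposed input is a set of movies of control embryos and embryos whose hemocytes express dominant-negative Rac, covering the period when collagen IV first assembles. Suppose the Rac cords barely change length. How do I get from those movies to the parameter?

The standard move would be to divide Rac shortening by control shortening and subtract from one, but that treats trapped hemocytes as if they were gone. They are still in the head, concentrating collagen there. Trapping can nearly halt condensation, whereas cords without hemocytes still shorten, only less than normal. I could hand over a value close to one, and the model would then give the other tissues too little to do.

Collagen assembly causes part of that extra defect. The steepened gradient might be why, but I shouldn't build a numerical correction on a guess. I need another group of embryos.

First, I'll cross srp^AS into the marker line used for the movies. I'll check both head and cord to confirm that the mutants are hemocyte-free.

Second, I'll film about ten embryos each of control, Rac and mutant, matched for age and imaging interval. For every embryo I'll note where any hemocytes sit and whether the gut herniates or the cord deforms. Trapping can cause both kinds of damage, but the evidence is qualitative, so I'll score them myself.

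Third, I'll calculate fractional shortening as (initial length − final length)/initial length and average it within each group.

Fourth, I'll compare Rac with mutant. If they agree, either can supply this parameter. If the mutants shorten less, I must look for escaping hemocytes, action at a distance or side effects of removal before choosing. If the Rac embryos shorten less, I'll use

parameter = 1 − (mean mutant shortening/mean control shortening).

Finally, the modelers need to know what this number covers. It combines every hemocyte function, so they cannot label it a collagen term. Removal may also carry its own bias, so they should test how much their conclusions move when the value changes.

I'll set up the cross and release the parameter only after the cell-free comparison is in.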